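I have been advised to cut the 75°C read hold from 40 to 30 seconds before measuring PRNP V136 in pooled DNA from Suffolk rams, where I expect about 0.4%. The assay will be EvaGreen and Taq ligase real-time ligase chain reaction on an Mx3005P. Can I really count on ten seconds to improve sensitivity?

Yes. In this assay, a 30-second hold gives detection and quantification limits about three times lower than a 40-second hold, and it delays wild-type background by roughly two cycles. That margin matters for an allele at 0.4%. Do not look for the benefit in the slope of your standard curve, because efficiency is the same at either setting. The gain lies in separating scarce V136 from background. Change the hold to 30 seconds, remeasure both limits with standards and wild-type samples, and judge the ram pools against those new values.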